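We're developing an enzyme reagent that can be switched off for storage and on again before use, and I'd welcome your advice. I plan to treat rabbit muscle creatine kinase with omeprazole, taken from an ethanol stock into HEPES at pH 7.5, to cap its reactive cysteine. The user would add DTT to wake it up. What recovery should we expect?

Don't promise any recovery until you have measured it. A removable disulfide cap is the expectation for acid-activated omeprazole. With unacidified drug on purified Giardia triosephosphate isomerase, DTT prevents further loss but brings back no activity or thiols. Creatine kinase could go either way, so run a pilot.

If the drug inhibits, take portions at approximately 75%, 50% and 20% activity and supply 5 mM DTT. Track them alongside portions lacking DTT and enzyme lacking drug. Give drug-free enzyme DTT too, because reduction can revive oxidized creatine kinase. Your switch works only if activity rises relative to that control, and a level trace is a failure.

Check uncapping by counting thiols before and after 15 minutes with 5 mM DTT. Centrifuge, desalt, and use 1 mM Ellman's reagent in 5% SDS, treating the control identically. Include acid-activated drug at the same final pH to learn whether activation matters here.

Adopt a preparation only if both activity and thiols return. Otherwise, choose another capping reagent.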